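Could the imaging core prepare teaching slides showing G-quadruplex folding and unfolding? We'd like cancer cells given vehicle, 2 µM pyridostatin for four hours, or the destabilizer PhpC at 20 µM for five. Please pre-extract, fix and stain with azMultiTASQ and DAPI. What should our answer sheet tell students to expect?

Your third slide asks a whole cell to mirror a compound's molecular action. Living cells can respond in other ways too, so a stain needn't move as the compound's label implies. If the PhpC slide looks spottier than vehicle, students will conclude that it is a stabilizer.

That may well happen. With this preparation, PhpC alone can give around 1.5 times the nuclear foci and 4.5 times the cytoplasmic foci, though the evidence is limited and the reason unknown.

We suggest a fourth slide, with pyridostatin added one hour into the PhpC treatment. It may look no emptier than pyridostatin alone, so have students count two pairs: vehicle against pyridostatin, and PhpC against the combination. The sheet should say that destabilization is expected to appear as a smaller increase within the second pair.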